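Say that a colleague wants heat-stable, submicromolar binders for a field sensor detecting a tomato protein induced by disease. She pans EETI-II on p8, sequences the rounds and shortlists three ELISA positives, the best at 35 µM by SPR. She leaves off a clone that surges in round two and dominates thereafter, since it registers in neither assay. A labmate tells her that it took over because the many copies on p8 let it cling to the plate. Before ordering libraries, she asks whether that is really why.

That explanation is only a possibility, as nobody has settled why such clones dominate. Her shortlist needs another look regardless. On the evidence of one example with a different protein, a clone like this can be a real binder, too weak to screen, that improves a hundredfold or more. With nothing better than 35 µM, she should test hers.

The deciding experiment is a single pan of candidate and unmodified scaffold phage at equal inputs, with and without the tomato protein, titered without amplification. A known competitor is worth including, since inhibition suggests a shared site, although lack of it doesn't rule out binding. If recovery depends on target and exceeds the scaffold's, both the candidate and the 35 µM hit go through the steps below. Otherwise, the candidate is shelved.

1. Substitute NNK at each non-cysteine position individually, including unrandomized loops, with the oligos pooled equally. Pan in solution with 200 nM biotinylated target, then on solid phase with 20 nM.

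2. From each residue's frequency before (F0) and after (F1), score increases as (F1−F0)/(1−F0) and decreases as (F1−F0)/F0.

3. Staying on p8 and guided by the scores, make a separate NNK library for each untouched loop. In another, softly randomize the original loops with 70:10:10:10 mixtures favoring the parent base. Pan once in solution and three times on solid phase.

4. Transfer about ten top clones to monovalent p3, retaining those whose ELISA signal exceeds twice that on BSA.

5. Make two p3 libraries from each, one fully randomizing a secondary loop that showed preferences and one softly randomizing the original loops. Pan once in solution and four times on solid phase.

She should then synthesize and fold several descendants per parent, expecting most to remain micromolar, and take the tightest by SPR into heat testing for the sensor.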